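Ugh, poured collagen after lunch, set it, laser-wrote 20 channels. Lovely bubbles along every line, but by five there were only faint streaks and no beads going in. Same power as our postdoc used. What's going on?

My best bet is that the bubbles pushed a very fresh, soft gel apart without removing much collagen, and the tracks closed as the gas dissolved. Bubbles show that you deposited energy, but they don't guarantee a lasting channel.

I'd consider these causes, in order:

- The gel was too young or weak. Collagen looks set before it can hold a channel open, probably because the network is still strengthening. Give it an hour at 37 °C, then leave it under PBS or medium for about 24 hours before writing. A shorter wait may do, but test it on spare gels first. Check that the pH is about 7.4, and ask your postdoc what concentration and gel age they used.
- The dose was different despite the same power setting. Objective, wavelength, zoom, speed, passes and depth all matter. Load the postdoc's full settings and measure power after the objective. If the bubbles were much wider than your lines, lower the power and use several passes over planes 1 to 2 µm apart.
- The channels are open, but beads can't get in. Fluid-filled channels are much fainter than bubbles, and a thin skin at either end will stop flow. Extend the cuts about 20 µm past each gel face and raise one reservoir level by a few millimetres.

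Before binning today's gel, take a confocal reflectance or second harmonic z-stack and look at the cross-sections. A thin seam suggests collapse, fibres running across the track mean incomplete cutting, and a continuous dark lumen points to the ends or lack of flow. Denatured collagen can also look dark, so beads travelling right through remain the deciding test.

Keep that gel wet in the incubator and pour a spare tonight. Tomorrow afternoon, write a few new lines in the day-old gel at today's settings, plus a small range of powers and pass numbers. If the original settings now work, gel age was the likely culprit. Wait until the bubbles have gone, which can take up to two hours, before testing with beads. If everything still closes, try wider cuts or more concentrated collagen, and have your postdoc write in your gel alongside one of theirs.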